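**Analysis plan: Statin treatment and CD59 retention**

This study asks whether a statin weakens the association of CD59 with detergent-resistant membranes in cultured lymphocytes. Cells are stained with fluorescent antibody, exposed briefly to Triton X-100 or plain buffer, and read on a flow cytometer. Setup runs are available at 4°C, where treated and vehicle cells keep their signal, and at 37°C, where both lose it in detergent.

We will make the primary comparison at an intermediate temperature where vehicle cells just begin losing CD59. Cold can preserve even weak association and warmth disrupts even strong association, whichever instrument reads the result. Because 20°C is only a tentative guide, we will pilot temperatures around it on vehicle cells, then fix temperature and exposure time. Retention will be median fluorescence with detergent divided by that without, both background-subtracted. Welch's t-test will compare groups across at least three biological replicates. Lower retention at this temperature alone will indicate weakened association.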